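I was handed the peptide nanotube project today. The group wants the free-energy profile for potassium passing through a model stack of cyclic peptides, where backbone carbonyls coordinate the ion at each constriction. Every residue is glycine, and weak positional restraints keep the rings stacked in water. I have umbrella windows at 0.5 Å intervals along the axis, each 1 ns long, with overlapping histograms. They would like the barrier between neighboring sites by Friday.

Is ion position enough here? It can fall short when a coordinating backbone carries a side chain that rarely changes rotamer, because short windows then mix different landscapes. That would call for a restrained map for each rotamer and torsional profiles at each occupancy.

These rings are all glycine, though, so there is no χ1 and no rotamer to get trapped in. I will discard the equilibration period, run ordinary WHAM on the existing windows, and compare the first and second halves. Then I can report the barrier with block-based error bars.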